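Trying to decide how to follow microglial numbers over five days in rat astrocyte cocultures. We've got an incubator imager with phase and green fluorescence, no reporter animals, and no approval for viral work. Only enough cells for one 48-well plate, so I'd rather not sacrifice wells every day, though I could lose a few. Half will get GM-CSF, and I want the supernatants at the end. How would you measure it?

I'd image the whole plate in phase throughout, but take the real numbers from Iba1 staining at baseline, one midpoint and the end. The day 5 wells can give you both supernatants and counts, so this costs very few wells. Phase alone misses flat microglia among the astrocytes, and GM-CSF changes their shape as well as their number, so treat it as a guide to timing.

Fix four wells on day 0 and three per group on day 2 or 3, leaving 19 per group for the end. Intermix the treatments across the plate and keep the incubator well humidified, as edge evaporation will concentrate your supernatants. Image four to nine fixed positions per well at 10x every four to six hours. Fixative fumes can harm neighboring wells, so ideally seed the early wells on a separate plate of the same type, using the same total number of cells.

On day 5, collect the medium, spin at 300 g for five minutes, and freeze aliquots at −80°C. Count the pellet too, because GM-CSF can produce many floating microglia. Fix the wells in 4% PFA for 15 minutes, then stain with anti-Iba1 at about 1:500 and a green secondary, which your imager can read. Count cell bodies per area, adding DAPI if another microscope is available. Remember that the wells are technical replicates of one prep.

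If you really need a daily readout, try Alexa Fluor 488 isolectin B4 live in two or three wells per group, starting around 1 to 2 µg/mL for 30 to 60 minutes in low-fluorescence medium. It needs reapplying and may affect the cells' behavior, so exclude those supernatants. It also favors round, activated microglia and can lose ramified ones against the astrocytes, so a change in shape could look like growth. Treat it as a count of round cells unless it matches Iba1 in both groups at the end, using another color. If the question is mainly whether GM-CSF drives division, a two to four hour EdU pulse before fixing the midpoint wells answers that more directly, provided you can image a second channel.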